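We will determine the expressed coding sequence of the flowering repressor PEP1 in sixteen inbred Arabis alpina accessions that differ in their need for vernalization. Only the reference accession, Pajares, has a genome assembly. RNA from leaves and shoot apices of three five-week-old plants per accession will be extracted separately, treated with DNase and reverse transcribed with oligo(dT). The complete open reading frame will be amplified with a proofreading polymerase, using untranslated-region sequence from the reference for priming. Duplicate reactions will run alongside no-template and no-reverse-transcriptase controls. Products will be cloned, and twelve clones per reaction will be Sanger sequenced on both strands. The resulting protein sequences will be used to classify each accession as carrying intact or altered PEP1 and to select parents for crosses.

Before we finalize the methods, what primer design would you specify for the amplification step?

The main concern is which transcripts a single forward primer would admit. As I understand the Pajares locus, PEP1 contains a tandem duplication that includes the first exon, and both copies can start transcripts that splice onto shared downstream exons. This is readily checked in your assembly, and the arrangement need not be the same in other accessions. Because the first exon encodes the MADS DNA-binding domain, an accession could express one defective protein and one intact protein. A primer specific to one leader would report only half of that picture, with clean sequence and clean controls.

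Deeper cloning would not repair this. Twelve clones have about a 28 percent chance of missing a product that makes up a tenth of the pool, but the 72 from three plants in duplicate reduce that below one in a thousand for each tissue. Sampling is therefore ample for anything that amplifies reasonably well. Polymerase error is also minor. Over roughly 600 coding bases, a proofreading enzyme should alter only a few percent of clones at most, and the same error should rarely recur in independent reactions. DNase treatment, the controls and the long introns make genomic products unlikely.

Ordinary divergence from Pajares is a smaller but real risk. At one difference per hundred bases, about a third of accessions would have a mismatch somewhere in a primer pair, but only around one in sixteen would have one in the last three bases, where it matters most. Inbreeding makes a hidden second allele unlikely, although it does nothing about duplicated exons. Complete failure would be obvious, whereas recovering only one of two transcripts could lead you to choose the wrong parent.

I would specify two forward primers, one specific to the 5′ untranslated region of each first-exon copy, used in separate reactions with a common reverse primer in the 3′ untranslated region. Each should lie wholly outside the coding sequence and end on bases that distinguish the copies, and both products should be cloned. Where either reaction fails, use 5′ RACE from a shared exon before concluding that the transcript is absent. I am fairly confident this will classify the accessions reliably, with PEP1 called altered only when none of the expressed forms is intact.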